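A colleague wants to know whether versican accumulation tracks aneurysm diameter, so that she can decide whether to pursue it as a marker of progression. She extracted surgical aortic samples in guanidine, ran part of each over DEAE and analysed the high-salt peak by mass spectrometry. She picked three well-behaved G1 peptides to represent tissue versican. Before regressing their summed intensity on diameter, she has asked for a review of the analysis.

Hold the regression and remeasure G1 in the unfractionated extracts. The high-salt peak selects molecules bearing glycosaminoglycans, whereas cleaved G1 fragments such as versikine lack them and elute sooner. In aneurysmal wall, expect that loss to outweigh the roughly threefold overall proteoglycan enrichment. If cleavage varies with diameter, her slope could confuse more cleavage with less versican.

She should first work through these steps on a few donors.

1. Dialyse each extract into buffer with 150 mM NaCl at pH 7.5, and set an aliquot aside.
2. Run the DEAE gradient, saving the flow-through, early peak (about 250–600 mM) and late peak (650–900 mM). Place the cuts using absorbance at 280 nm and a dimethylmethylene blue assay.
3. Deglycosylate and trypsinise everything identically, and load equal peptide amounts.
4. Sum intensities in 50-residue bins and plot log2(late peak/extract) along the domain map. Compare matched donors by repeated-measures ANOVA with Bonferroni correction. Expect lower G1, a tendency towards higher G3 and sparse coverage where the chains attach. Whole-protein values may barely move.
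5. Read each ratio as approximately f/p, the recovered fraction of molecules containing the peptide divided by the recovered fraction of total protein. G1 weakens whenever its recovery is below that of protein generally.
6. Immunoblot the fractions. Versikine favouring the extract and early peak, with large versican, biglycan and decorin favouring the late peak, shows that the column worked and separated the fragments.

She can then regress extract G1 on diameter, calling it total extractable G1. Late-peak G3 belongs in a separate analysis, since it can represent intact molecules or C-terminal fragments. Evidence for this pattern is limited and fixes no fold loss for her three peptides, so she should check each one, and repeat the pilot if she adds healthy controls.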